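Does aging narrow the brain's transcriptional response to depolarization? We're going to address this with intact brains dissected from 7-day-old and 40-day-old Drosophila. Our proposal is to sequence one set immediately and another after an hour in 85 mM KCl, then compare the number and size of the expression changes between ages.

Start with what an age difference is made of. On a log scale, each change from time zero equals an incubation effect plus a potassium effect. Subtracting expression in brains kept equally long in normal saline isolates the latter:

Response = log2(KCl expression) − log2(saline expression).

The age effect is the old response minus the young response. A loss is hard to resolve when the young response is small, and at 60 minutes it is. The markers hr38 and sr gain only about one log2 unit, and the induced list is dominated by stress genes, although the same interval works for optogenetic or thermogenetic firing.

At 90 minutes, young brains give almost triple the number of induced genes, with greater changes. Their markers still fall below those of living flies fired by the other methods, so young KCl-treated brains are the proper benchmark.

For each age, therefore, prepare replicate pools of 8–10 brains for fresh, saline and KCl conditions. Extract both incubated conditions at 90 minutes, and compare the responses between ages.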